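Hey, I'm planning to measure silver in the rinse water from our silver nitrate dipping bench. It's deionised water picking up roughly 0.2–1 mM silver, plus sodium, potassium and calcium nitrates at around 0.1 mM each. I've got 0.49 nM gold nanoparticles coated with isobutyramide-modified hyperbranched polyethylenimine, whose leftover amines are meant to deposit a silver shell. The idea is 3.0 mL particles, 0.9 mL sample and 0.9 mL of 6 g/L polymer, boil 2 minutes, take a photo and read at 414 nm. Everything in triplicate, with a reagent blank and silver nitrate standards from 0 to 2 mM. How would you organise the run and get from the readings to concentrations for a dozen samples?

If your standards looked fine but the samples came out wrong, I would first suspect something present only in the rinse water, such as other metals binding the polymer or plating onto the gold. Here that doesn't hold up. Amines cannot reduce sodium, potassium or calcium, none absorbs at 414 nm, and each ends up at only about 0.02 mM. The added polymer is about 1.1 g/L, providing roughly millimolar amine, so these weakly binding ions can neither exhaust it nor plausibly aggregate the particles.

A second possibility is reading tubes at different temperatures. This polymer can cloud when hot, and scattering would count as silver. Clouding reverses on cooling, so identical cooling to a clear solution deals with it.

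The last is signal flattening at high silver. Your top standard becomes 0.375 mM in the tube, which could exceed the photometer's range if fully reduced. Your standards will reveal that, and a shorter path or sample dilution will fix it.

The plan should work. Prepare standards at 0, 0.1, 0.2, 0.4, 0.6, 0.8, 1.0, 1.5 and 2.0 mM in deionised water, protected from light, with zero as the reagent blank. With twelve samples in triplicate, that makes 63 tubes, needing 189 mL of particles and 57 mL of polymer, so pool about 220 and 70 mL. Run three batches, each containing every standard and sample once. Boil loosely capped tubes in a water bath for exactly two minutes, cool to room temperature, then photograph and read after a fixed delay.

Subtract each batch's blank, fit its linear range, and calculate concentration as corrected absorbance minus intercept, divided by slope. Average the three results. Standards and samples undergo the same dilution, so only extra predilution needs correcting. Dilute and rerun anything above the usable range, and multiply mM by 107.9 for mg/L silver.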